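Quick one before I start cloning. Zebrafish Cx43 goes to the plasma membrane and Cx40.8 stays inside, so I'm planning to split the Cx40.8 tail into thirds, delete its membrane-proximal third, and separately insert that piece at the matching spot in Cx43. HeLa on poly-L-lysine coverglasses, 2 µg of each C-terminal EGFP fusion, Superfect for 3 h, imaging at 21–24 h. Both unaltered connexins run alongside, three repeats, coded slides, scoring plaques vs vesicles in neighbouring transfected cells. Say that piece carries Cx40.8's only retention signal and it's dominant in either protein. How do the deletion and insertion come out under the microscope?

I first wonder about the EGFP, because it sits on the very tail being tested. It can mask the extreme C-terminus and block partners such as ZO-1, but in Cx43 that mainly alters plaque size and still allows delivery to the surface. To change the answer, it would have to override a signal at the other end of a long, flexible tail. The unaltered proteins carry the same tag, so if they show their usual difference, that is unlikely.

Next I think about the cut itself. Removing the end of the fourth transmembrane helix, or the charged residues anchoring it, could cause misfolding that mimics retention. That is avoidable by leaving the helix and its immediate flank intact, and it would tend to give a reticular ER pattern.

Then I go through the handling. Superfect is a cationic dendrimer that can perturb endosomes, and 2 µg of plasmid can overload the secretory pathway in the brightest cells. But the reagent comes off some 18 hours or more before imaging, and poly-L-lysine acts mainly on the underside of the cells, away from their junctions. Either would have to prevent plaques in one construct while sparing the Cx43 control, and I see no reason for that. HeLa cells also have very little endogenous connexin to carry a retained protein to the surface.

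So, given a sole, dominant signal, I expect the patterns to swap. Cx40.8 lacking the proximal third should reach the plasma membrane and form bright lines or puncta between neighbouring transfected cells, like ordinary Cx43. Cx43 carrying the insert should stay in perinuclear compartments and vesicles, with few or no plaques, like intact Cx40.8. Even plaque-forming constructs will show some internal fluorescence from synthesis and turnover, so I would score each pair by whether it has a plaque at the contact.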